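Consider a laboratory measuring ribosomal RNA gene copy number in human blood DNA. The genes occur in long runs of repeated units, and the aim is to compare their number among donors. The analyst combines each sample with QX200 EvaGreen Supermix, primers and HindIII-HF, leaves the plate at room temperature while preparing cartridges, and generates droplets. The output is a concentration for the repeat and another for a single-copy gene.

The ratio of these concentrations reflects copy number only if the repeats were separated before partitioning, because a chain of repeats occupies just one droplet. Adding an enzyme does not guarantee separation. In this supermix, HindIII-HF and BamHI-HF can be nearly inactive at room temperature yet cut at 37 °C, while ScaI-HF can work unwarmed. Support for this pattern is limited to one laboratory and formulation, so each pairing of enzyme and mix deserves a test.

Select an enzyme that cuts between repeats and within neither amplicon. Incubate 22 µL mixtures of 1× supermix, 5.5 U of enzyme and about 140 ng of DNA for 15 minutes at each temperature. Electrophoresis alongside undigested DNA and a digest in the enzyme's own buffer reveals which treatment yields the proper smear. Use that treatment before forming droplets, or digest separately if neither succeeds.

Finally, verify that warming does not raise blank counts and that a predigested sample gives the same copy number. A smear alone cannot establish that every repeat was released.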